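An anatomist who traces the cortical neurons projecting to lower brain regions naturally assumes that unlabelled ones project within the forebrain. In young mice, however, small tracer injections miss the earliest-born group, which is then assigned a class on no evidence. A delivery method can omit a whole category of cell.

Consider a worked case.

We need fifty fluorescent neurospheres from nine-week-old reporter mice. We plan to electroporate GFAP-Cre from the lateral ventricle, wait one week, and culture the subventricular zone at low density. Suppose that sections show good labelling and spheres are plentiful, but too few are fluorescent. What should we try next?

The plan treats the cells reached from one site as a fair sample of the tissue. Where access differs by cell type, repetition merely collects the same types again. The plasmid corresponds to the tracer, and the sphere founders to the overlooked early neurons. Scaling up would therefore waste mice, and might suggest that GFAP-expressing cells cannot form spheres.

In adults, this electroporation labels chiefly ependymal-layer cells and virtually none of the sphere-forming lineage, probably because of the route itself. Neither another promoter nor an eight-week chase helps. The labelled cells generate occasional neurons in vivo, but only short-lived clusters of 5–10 cells in culture.

Change to tamoxifen-induced GFAP-CreERT2 reporter mice. In about three animals, measure the labelled fraction, p, among spheres above a preset size. The number of mice required is then 50 divided by (p × spheres per mouse).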